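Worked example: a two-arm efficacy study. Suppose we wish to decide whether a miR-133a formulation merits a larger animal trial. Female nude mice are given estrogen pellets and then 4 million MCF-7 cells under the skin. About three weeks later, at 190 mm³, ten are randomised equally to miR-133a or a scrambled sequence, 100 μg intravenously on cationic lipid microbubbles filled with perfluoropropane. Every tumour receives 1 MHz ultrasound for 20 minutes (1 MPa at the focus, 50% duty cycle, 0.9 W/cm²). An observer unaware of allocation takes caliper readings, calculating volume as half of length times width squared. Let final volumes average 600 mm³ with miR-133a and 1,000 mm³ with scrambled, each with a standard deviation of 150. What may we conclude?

Let's put the difference on the board: 400 mm³. With five mice per arm, its standard error is 150 × √(2/5), or about 95 mm³. That gives t ≈ 4.2 on eight degrees of freedom, p ≈ 0.003, and a 95% interval of roughly 180–620 mm³.

Could the ultrasound have produced this? Twenty minutes at these settings could warm tissue, and cavitating bubbles can damage tumour vessels. However, both arms receive the same exposure, bubbles and nucleic acid dose. To manufacture a 40% difference, physical damage would have to be substantially greater with one sequence, and we have little reason to think that swapping short oligonucleotides changes how the bubbles behave. Shared damage might slow both arms or make cells more susceptible to miR-133a, but that interaction would still be a benefit of the sequence under this delivery method.

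Would caliper error cancel too? Skin thickness and the assumed shape bias absolute volumes, but a proportional error drops out of the ratio. Our gap corresponds to about 2 mm in diameter, well beyond any likely systematic difference between arms with a blinded observer.

We can conclude that miR-133a, delivered this way, slowed tumour growth relative to scrambled sequence and merits the larger trial. Final volume was 40% lower, and growth from baseline was roughly halved, at 410 versus 810 mm³. The tumours still grew, and this comparison does not tell us what ultrasound alone does or whether the formulation works without it.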